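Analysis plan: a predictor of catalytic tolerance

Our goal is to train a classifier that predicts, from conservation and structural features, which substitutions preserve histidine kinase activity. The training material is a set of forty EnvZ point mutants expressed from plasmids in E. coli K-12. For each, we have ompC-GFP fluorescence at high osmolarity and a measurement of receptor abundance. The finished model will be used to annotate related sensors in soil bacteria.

A model trained directly on fluorescence could learn that damaging substitutions are harmless. Cells can reach full reporter output with a severely slowed kinase, so the errors would collect in the "tolerated" class. Cross-validation would miss this because the held-out labels share the bias, and abundance data cannot expose it.

Training labels will therefore come from autophosphorylation rates. We will purify the normally fluorescent variants first, with wild type and a phosphoacceptor histidine-to-alanine control. Equal amounts will be incubated with [γ-32P]ATP, sampled within the wild-type linear range and resolved by SDS-PAGE, at least three times. Activity is the slope of background-subtracted label per Coomassie-stained protein, divided by the corresponding wild-type slope.

Variants confidently below a threshold outside wild-type variation, initially an arbitrary 0.5, will be labeled impaired and checked for aggregation. "Tolerated" requires normal results in both assays. Borderline variants, unassayed bright variants and dim variants with normal rates will be withheld from training. We will apply no blanket correction, since no general rate of hidden defects is established.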